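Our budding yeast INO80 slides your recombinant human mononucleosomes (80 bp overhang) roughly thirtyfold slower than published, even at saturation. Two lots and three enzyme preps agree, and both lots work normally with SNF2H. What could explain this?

My first suspect is the human histones, so check which species the published rate came from. Yeast INO80 can slide vertebrate nucleosomes tens of times more slowly than yeast ones, even at saturation, probably because it reaches its activated state less readily. That applies to Xenopus histones and very likely to the nearly identical human ones. SNF2H is a human enzyme and wouldn't reveal the mismatch. Your controls make a bad lot or a single bad prep unlikely.

If the paper used yeast octamers, switch to yeast H2A, H2B and H3. You need all three, since the dimer and H3 both contribute. Xenopus H4 can replace yeast H4, which is hard to make in quantity.

If it used vertebrate histones, look at the DNA, since INO80 reads the flank through its Arp8 module. Compare the two constructs for linker sequence, which side of the asymmetric 601 carries it, and any biotin or dye. Confirm that all 80 bp lie on one side, because yeast INO80 slows dramatically with about 40 bp or less. Leave out streptavidin if you use it. If the constructs differ, try the published DNA. Check too whether that rate came from H2A.Z nucleosomes or hexasomes, both of which can be faster.

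The third possibility is something all three preps share, such as low Arp5/Ies6 or a depleted Arp8 module. Check by gel or mass spectrometry, and try gentler washes or a different tagged subunit if either is low. Robust nucleosome-stimulated ATPase activity with poor sliding would point to a coupling problem like this.

The quickest way to separate these is to assemble yeast and human octamers on the published DNA and run both beside the purchased substrate, using the paper's temperature, salt and readout. A reasonable default is 40 nM INO80, 10 nM nucleosomes, 30°C, 50 to 70 mM KCl and 1 mM ATP with magnesium in excess. Yeast nucleosomes can finish within seconds, so if you miss the rise, drop to 10°C or about 80 µM ATP for all three. Matching the readout matters because FRET can register movement well before a centered band accumulates on a gel.

Recovery only with yeast octamer implicates the histones, while recovery with both implicates the purchased DNA. If all three are slow under the paper's conditions, ask the authors for an aliquot of their INO80 before making a fourth prep.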